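Does a particle's position in a centrifuge tube tell you what it is? Unfinished bacterial ribosomes settle at characteristic depths in a sucrose gradient. Yet long, cold exposure to vancomycin, a cell-wall drug, can put a particle in the same place, possibly because cells burst. Reading that peak as precursors overcalls blocked assembly.

Whenever things are sorted along one scale, those that coincide are credited to whichever was expected.

**Exercise**

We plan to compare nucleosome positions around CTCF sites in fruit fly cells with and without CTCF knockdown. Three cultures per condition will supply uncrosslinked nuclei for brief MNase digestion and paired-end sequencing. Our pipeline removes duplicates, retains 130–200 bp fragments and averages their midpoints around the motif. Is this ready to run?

**Solution**

Fragment length, like gradient depth, is the sole evidence of identity, so another particle could enter the count. At bound mammalian CTCF sites, light native digestion can leave 122–137 bp fragments, possibly protected by the factor's complex. If flies behave similarly, control cells would show too much central "nucleosome", and knockdown could seem to remove it. Results differ even among mammalian labs, so this needs testing.

Revise the analysis first. Plot length against midpoint distance from the motif in control cells, and set the nucleosome minimum above any central cluster. Start with 162–188 bp for flanks, omitting the canonical 147 bp class, and track 122–137 bp separately, identically in both conditions. Because the central class may include fragile nucleosomes, interpret it only after H3 ChIP at light and heavier digestion and CTCF ChIP in each condition.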